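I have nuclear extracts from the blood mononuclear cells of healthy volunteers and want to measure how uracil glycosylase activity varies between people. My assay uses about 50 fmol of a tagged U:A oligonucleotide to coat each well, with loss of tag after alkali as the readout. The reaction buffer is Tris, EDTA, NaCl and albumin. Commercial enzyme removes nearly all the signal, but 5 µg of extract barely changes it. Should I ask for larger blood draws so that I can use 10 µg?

Change the buffer before asking for more blood. Supplement it with herring sperm DNA at 1 µg/ml, for donors and calibrators alike.

Your extracts may be quite active. They bring abundant DNA-binding proteins into a well holding very little DNA, and these probably shield the uracil. Past approximately 0.5 µg, extra extract tends to suppress cleavage further. That figure is loosely established, and the proteins are unidentified, so test the explanation directly. Expose a well to extract in your present buffer, add excess commercial enzyme and finish with alkali. If more tag survives than with enzyme alone, the substrate is probably inaccessible.

Next, titrate the herring DNA at 5 µg of extract and take the smallest dose giving maximal cleavage with unchanged calibrators. Describe their retained signal by y = A·exp(−Bx) + C, then obtain donor activity as x = −ln[(y − C)/A]/B, excluding plateau readings.

Serial dilutions should now give constant activity per microgram. If it is constant but low, U:G substrate is processed roughly five times faster. Verify specificity with undamaged oligonucleotide and uracil glycosylase inhibitor.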